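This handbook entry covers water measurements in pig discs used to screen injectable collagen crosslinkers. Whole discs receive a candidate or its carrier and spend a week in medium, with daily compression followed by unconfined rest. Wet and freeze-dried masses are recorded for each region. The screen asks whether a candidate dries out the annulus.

1. Randomly reserve discs from each pig for sampling at dissection. Cultured control outer annulus can swell, making normally hydrated treated tissue seem dry.
2. Compare both cultured groups with these fresh discs, by region and accounting for animal, because their difference alone cannot show which changed.
3. Flag dehydration only when treated tissue falls below fresh values. Record any rise in carrier discs as swelling, so it is not counted as water loss.
4. Pilot fresh against carrier discs before screening, since reports are mixed and pig discs may behave differently.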